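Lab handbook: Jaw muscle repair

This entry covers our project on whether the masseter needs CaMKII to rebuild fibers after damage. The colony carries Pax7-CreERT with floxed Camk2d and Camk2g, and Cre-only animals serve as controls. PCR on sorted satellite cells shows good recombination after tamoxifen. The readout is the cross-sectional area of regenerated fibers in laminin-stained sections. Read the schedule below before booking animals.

1. Give every genotype tamoxifen for six consecutive days from four weeks of age, then weekly until week 8 of the experiment. This removes the genes, but resting satellite cells can retain CaMKII for three months or longer.
2. Injure the masseter at week 8. Do not use this repair as your endpoint, because leftover kinase can make mutants look normal.
3. Allow eight weeks of healing. Cell division should dilute the protein while knockout nuclei rebuild the fibers.
4. Blot myoblasts from the healed muscles of a separate cohort beside controls, since PCR cannot show protein loss. If a band remains, stop and look for fibroblasts or unrecombined cells.
5. Record fiber size and Pax7-positive cell counts at this stage to reveal deficits left by the first repair.
6. Once depletion is confirmed, reinjure the same site and measure whole sections 14 days later. This is the primary result. It reflects loss from both fibers and stem cells.

The persistence evidence is preliminary and these timings come from limb muscle, so pilot them in the jaw.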